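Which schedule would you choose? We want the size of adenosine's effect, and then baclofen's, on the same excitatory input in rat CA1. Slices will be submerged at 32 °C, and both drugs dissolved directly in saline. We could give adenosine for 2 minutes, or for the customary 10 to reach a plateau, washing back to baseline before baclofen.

Any long first treatment raises the question of whether it will be gone before the second. Compounds that dissolve in fat can linger, probably because tissue soaks them up. The cannabinoid WIN-55,212 does so after 10 minutes, which is why a brief, submaximal pulse is useful when another drug must follow it.

That kind of storage needs a lipophilic molecule. Adenosine is polar, and cells also take it up and metabolise it rapidly, so its synaptic depression reverses readily on washing. Cutting the application short would solve no problem, and might understate the effect that you want to measure.

Choose the customary 10 minutes. Average the responses on the plateau, wash to baseline as you planned, and go on to baclofen.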